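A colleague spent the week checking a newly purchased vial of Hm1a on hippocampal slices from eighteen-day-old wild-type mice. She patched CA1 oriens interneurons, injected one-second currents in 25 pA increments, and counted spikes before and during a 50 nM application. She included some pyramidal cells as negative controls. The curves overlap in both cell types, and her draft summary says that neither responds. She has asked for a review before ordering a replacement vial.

The vial may be fine. Firing rates during long somatic steps can stay flat while a sodium channel activator makes synaptic input much more likely to trigger a spike. Somatic injection probably bypasses dendritic amplification, whereas an input poised at threshold needs only a few extra millivolts to turn failures into spikes. She should repeat the test as follows.

1. Cut angled parasagittal slices to preserve interneuron connections. Record in current clamp near −60 mV, with no more than 50 pA of holding current and no synaptic blockers.
2. Stimulate the Schaffer collaterals, which excite pyramidal cells directly and oriens interneurons through them. Alveus stimulation skips that relay.
3. For each cell, find the intensity at which ten shocks at 1 Hz give four to six spikes.
4. Apply Hm1a and repeat without changing the intensity. This change in spike probability is the main result. A rise of roughly 0.3 is a reasonable expectation for interneurons.
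5. Only then restore 50% firing, and divide the new intensity by the original. A ratio below one means increased excitability.
6. At matched probability, read threshold where dV/dt reaches 10 mV/ms. Expect it to be a few millivolts more negative in alveus-driven interneurons.
7. Cross-check threshold with 10 ms somatic pulses at rheobase.

Her pyramidal cells cannot serve as negative controls. Although NaV1.1 is enriched in interneurons, wild-type pyramidal spike probability should also rise, even with inhibition intact. She needs time-matched vehicle recordings to measure drift. She should also follow the fiber volley and field EPSP slope, because Hm1a may act on other sodium channel subtypes or on upstream neurons.

Ten trials per condition will support a comparison of groups, but they are too noisy to label individual cells. The order can wait until she has that comparison.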